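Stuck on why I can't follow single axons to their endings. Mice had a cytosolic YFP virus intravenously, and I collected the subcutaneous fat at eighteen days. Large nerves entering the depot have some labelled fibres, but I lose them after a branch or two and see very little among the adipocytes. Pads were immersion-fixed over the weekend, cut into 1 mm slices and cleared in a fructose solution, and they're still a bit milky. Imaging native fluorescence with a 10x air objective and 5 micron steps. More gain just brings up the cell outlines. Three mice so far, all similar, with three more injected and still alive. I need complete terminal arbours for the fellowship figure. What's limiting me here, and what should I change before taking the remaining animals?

Your main limit is probably weak native YFP in poorly cleared fat. Thin terminals hold very little cytosolic protein, long fixation dims it and raises autofluorescence, and fructose leaves the scattering lipid in place. That is why more gain just shows adipocytes. Keep the remaining mice until four to six weeks after injection, if your protocol allows, so the axons fill better, and work out the processing meanwhile.

Check the promoter too. With systemic AAV9, hSyn can miss the tyrosine hydroxylase (TH) and CGRP axons in inguinal fat, and anti-GFP staining won't recover them. Results differ between labs, so check for overlap with the test below before changing vector.

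The quickest test uses your existing slices. Wash out the fructose, delipidate with methanol and dichloromethane following Adipo-Clear, and stain with an anti-GFP antibody, which recognises YFP. Start around 1:500 to 1:1000, follow with an Alexa Fluor 647 secondary, and allow three to four days for each. Co-stain for TH and CGRP, then dehydrate and clear in dibenzyl ether or ethyl cinnamate. If fine YFP fibres appear, detection was the problem. If TH terminals are crisp but YFP stays in the trunks, expression is limiting. If YFP also misses both classes within the trunks, suspect the promoter or capsid. If all the stains fail, fix the staining or optics first.

For the remaining mice, perfuse with PBS and 4% PFA, then postfix overnight at 4°C. Keep the pads whole, because 1 mm slices cut through the arbours you need, and extend each antibody incubation to about a week. Process one mouse first, and save the DRGs and sympathetic chain to check transduction.

Your imaging also needs to change, since 10x air and 5 micron steps won't reliably separate crossing fibres. Use it to find an isolated axon, then tile that arbour by confocal with a long-working-distance, solvent-compatible 20x or 25x immersion objective, ideally NA 0.8 or higher. Aim for pixels of 0.5 micron or less and 1 to 2 micron steps. The thin edges of the pad are the easiest places to get a complete arbour.

If terminals remain unfilled, switch to a membrane-targeted reporter in a PNS-tropic capsid such as PHP.S, using a Cre-dependent version with dilute Cre virus for bright, sparse labelling. Drive both with EF1α, which labels TH and CGRP axons with less adipocyte background than CAG.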